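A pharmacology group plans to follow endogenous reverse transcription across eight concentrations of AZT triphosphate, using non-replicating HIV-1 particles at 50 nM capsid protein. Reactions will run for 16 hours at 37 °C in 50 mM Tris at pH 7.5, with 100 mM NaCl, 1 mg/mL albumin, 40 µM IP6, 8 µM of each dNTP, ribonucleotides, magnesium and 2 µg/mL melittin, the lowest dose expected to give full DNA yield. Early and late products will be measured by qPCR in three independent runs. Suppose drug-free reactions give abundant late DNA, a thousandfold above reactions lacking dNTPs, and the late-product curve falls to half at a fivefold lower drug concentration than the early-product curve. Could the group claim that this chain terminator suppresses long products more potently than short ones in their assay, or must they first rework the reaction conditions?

Your result points the way the chemistry predicts. Every thymidine position is a chance to incorporate AZT monophosphate, so a product requiring thousands of nucleotides should be lost at a lower dose than one requiring a couple of hundred. What matters is whether your conditions could produce that separation for another reason.

Too little melittin would keep nucleotides and drug out of the particles, while too much could damage the cores and selectively cost you late DNA. Likewise, too little IP6 lets capsids fall apart, and too much can overstabilise them. Failure on either side should show up as poor late synthesis without drug, yet yours is abundant, and both reagents are constant across the titration. Raising the dNTPs would help completion but outcompete the drug, while lowering them would sharpen inhibition until synthesis stalled by itself. At 8 µM you evidently have both completion and measurable inhibition.

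A short incubation could make merely delayed products look terminated, whereas a long one allows more time for core decay and for excision of AZT using the ATP among your ribonucleotides. Sixteen hours gives generous time for completion, and the yield shows that the cores work for long enough. Excision could shift the half-inhibitory concentrations, but it is part of the enzyme's response to the drug under these conditions, and your claim is confined to this assay.

Could the measurement mislead you? Carried-over plasmid or DNA already in the particles would put a floor under the curves. Late background is only about 0.1% of the signal, far too little to move that midpoint. You give no early background, but a modest floor would hardly create a fivefold shift, and a large one would be evident as a high plateau in the curve. Nor must the shift equal the ratio of product lengths, since incorporation varies by site and termination can be reversed. Both curves come from the same reactions, so errors in drug dilution or particle input largely cancel.

I am confident that you can make the claim without reworking the conditions. Report that AZT triphosphate suppressed late products about fivefold more potently than early products in this assay, with the uncertainty from your three runs.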